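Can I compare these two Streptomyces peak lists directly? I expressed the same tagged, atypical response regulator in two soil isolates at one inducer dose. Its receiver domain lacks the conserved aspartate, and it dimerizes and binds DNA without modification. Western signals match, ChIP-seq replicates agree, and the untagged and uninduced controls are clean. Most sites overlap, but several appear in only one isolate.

The missing aspartate is the useful detail, together with binding that needs no modification. Yes, you can compare the lists at your matched dose.

Trouble arises with regulators whose binding depends on phosphorylation. Their phosphorylated fraction can differ around fivefold between strains at equal abundance, masking sites on either side. For those, you would run each strain at low and high induction and interpret the peaks alongside Phos-tag measurements. Your protein lacks that switch, so the extra work is unnecessary.

Call both datasets with the same criteria, for instance enrichment over four and an irreproducible discovery rate under 0.05. Align corresponding regions and compare their enrichment, keeping promoter and non-promoter sites distinct. Relax the enrichment cutoff for the apparent absences to catch near misses, then inspect the remainder for gene loss or promoter changes. Use mutant transcriptomes to see which binding events affect expression.

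Results on strain comparisons are mixed across labs and regulators, so confirm a few of your differences by ChIP-qPCR in fresh cultures.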